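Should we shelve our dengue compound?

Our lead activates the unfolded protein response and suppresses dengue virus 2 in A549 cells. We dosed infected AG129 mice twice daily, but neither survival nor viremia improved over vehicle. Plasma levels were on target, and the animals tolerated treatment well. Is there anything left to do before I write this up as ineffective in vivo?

Yes, one comparison remains. AG129 mice lack type I and II interferon receptors, and a host-directed compound may need that signaling even when its known mechanism looks unrelated. Your result could be a false negative.

Test a nontoxic concentration against vehicle in infected bone marrow-derived macrophages from AG129 and wild-type mice, checking that both support measurable replication. Compare log10(vehicle titer / treated titer) between strains. Inhibition in both strengthens the case for shelving. Inhibition only in wild-type cells leaves efficacy unresolved. Evidence for this dependence is limited, so check before assuming it.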